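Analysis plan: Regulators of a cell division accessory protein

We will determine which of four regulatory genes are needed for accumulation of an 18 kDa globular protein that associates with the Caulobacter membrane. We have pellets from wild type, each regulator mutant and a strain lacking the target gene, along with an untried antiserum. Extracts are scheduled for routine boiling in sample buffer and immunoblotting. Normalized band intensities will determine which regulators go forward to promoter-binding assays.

First, compare unheated and boiled aliquots before scoring any mutant. Boiling can abolish even a small, globular membrane-associated protein's band while sparing loading controls, making low expression look like none. Evidence is sparse, so this target needs its own check.

Sonicate wild-type and target-deletion cells on ice with protease inhibitors. Split each extract in reducing Laemmli buffer between room temperature for 10–15 minutes and 95 °C for 5 minutes, then blot equal loads together. Prepare all regulator mutants using whichever treatment gives the strongest band absent from the deletion, retaining boiling if it performs equally well.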